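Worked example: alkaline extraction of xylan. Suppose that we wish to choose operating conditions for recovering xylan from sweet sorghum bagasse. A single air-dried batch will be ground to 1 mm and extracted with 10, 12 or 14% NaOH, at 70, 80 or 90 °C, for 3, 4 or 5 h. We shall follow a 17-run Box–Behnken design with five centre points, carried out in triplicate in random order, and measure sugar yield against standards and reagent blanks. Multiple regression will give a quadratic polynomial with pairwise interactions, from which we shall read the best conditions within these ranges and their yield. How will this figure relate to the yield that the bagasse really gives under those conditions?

The predicted yield should be close to what this batch of bagasse really gives under the chosen conditions, within roughly the model's prediction interval.

We might ask whether a quadratic based on three levels can describe what happens between them. It would mislead us if the yield had a narrow peak or an abrupt step between the tested settings. Here, however, the intervals are only two percentage points of NaOH, 10 °C and one hour, and every setting is already strongly alkaline and hot. Xylan release rises gradually towards a plateau under such conditions, while losses through alkaline degradation also increase gradually. Their balance gives a slope or a broad maximum, which a quadratic approximates well over so small a region. Near a broad maximum, even a slightly misplaced optimum costs very little yield.

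The design also supports the fit. Its 13 distinct settings determine ten coefficients and leave three degrees of freedom for testing lack of fit against the replicate error. Triplication improves precision, random order keeps drift from imitating a factor's effect, and the single ground batch keeps the starting material uniform.

We can therefore take the fitted maximum as a sound estimate of the yield at the best conditions within these ranges. We report it with its interval and the corresponding NaOH concentration, temperature and time, and finish with the customary confirmation extraction, which we expect to agree.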